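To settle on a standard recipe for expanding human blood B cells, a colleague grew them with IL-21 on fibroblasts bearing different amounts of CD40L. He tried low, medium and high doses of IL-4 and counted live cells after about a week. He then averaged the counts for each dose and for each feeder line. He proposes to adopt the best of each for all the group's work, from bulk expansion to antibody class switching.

Counts from these cultures reflect an interaction, because the effect of CD40L expression depends on whether IL-4 is present. Alongside IL-21, IL-4 can depress survival and expansion at just 1 ng/mL, and strongly expressing feeders aggravate this. Without it, expression level matters little to viability. Since every one of his wells contained IL-4, all may have paid a penalty that his averages cannot show.

He should repeat the experiment with a true zero. He needs to cross IL-4 absence or presence with feeder expression and feeder number, in randomised replicates from several donors. He should then plot viability and absolute live counts for individual wells, ranking the feeders once with IL-4 and once without. This check matters because the pattern has not been established across many clones or donors.

The group will probably need two recipes. For bulk expansion, start with about 10 ng/mL IL-21 by itself. For IgE, add minimal IL-4 at seeding and use a generous layer of weak expressers, roughly 4,000 per well in a 96-well plate, for better survival and growth through the first week.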